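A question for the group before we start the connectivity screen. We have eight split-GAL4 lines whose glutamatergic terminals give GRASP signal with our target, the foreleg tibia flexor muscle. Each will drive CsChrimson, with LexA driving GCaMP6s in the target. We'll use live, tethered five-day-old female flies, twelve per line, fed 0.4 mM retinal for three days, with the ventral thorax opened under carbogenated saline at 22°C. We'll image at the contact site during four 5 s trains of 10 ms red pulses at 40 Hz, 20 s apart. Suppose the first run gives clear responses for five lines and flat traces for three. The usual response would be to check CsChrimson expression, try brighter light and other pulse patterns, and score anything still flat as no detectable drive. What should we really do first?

The light first has to reach enough working CsChrimson to make the neuron fire. Five responding lines would show that the retinal feeding and illumination work, but split-GAL4 lines vary in strength and motor neurons vary in excitability. Weak activation therefore remains a good explanation for the other three. The imaging light could also excite CsChrimson and use up the response beforehand, though clear responses under the same optics make that less likely.

The spikes then have to travel down the leg nerve. Opening the thorax could damage it, but that should produce scattered failures across genotypes, and would hardly silence all twelve flies in three particular lines.

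At the terminal, could glutamate be doing something GCaMP would miss? With a central neuron as the target, I would worry about inhibition through glutamate-gated chloride channels, which can look flat in a quiet cell. Your target is skeletal muscle, however, where fly motor neurons excite through glutamate-gated cation channels. There is little reason to build an inhibition experiment first. The GRASP contact might instead be modulatory, or reflect mere proximity, but "no detectable drive" describes either fairly.

Finally, depolarization has to become visible calcium. A slow motor neuron may drive only a few fibers weakly, but you are imaging at its contact site, and 200 pulses per train give GCaMP6s ample opportunity to accumulate signal. Contraction could pull those fibers out of focus, but that would usually leave a stimulus-locked deflection instead of a flat trace.

I'm fairly confident the usual response is right here. Check CsChrimson expression in the three lines first, then try brighter light and other pulse patterns, and score whatever stays flat as no detectable drive under these conditions.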